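A parasitologist would naturally assume that lively heartworm larvae in culture respond to drugs like larvae of the same age from an animal. Yet the cultured larvae are paralysed at much lower concentrations, probably because they are underdeveloped. More generally, a convenient laboratory preparation can display a sensitivity that the organism lacks in its natural circumstances.

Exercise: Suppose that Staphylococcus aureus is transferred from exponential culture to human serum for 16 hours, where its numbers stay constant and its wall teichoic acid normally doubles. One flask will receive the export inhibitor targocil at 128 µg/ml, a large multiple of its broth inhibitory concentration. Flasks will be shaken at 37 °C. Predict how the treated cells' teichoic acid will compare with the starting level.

Solution: Notice that the evidence for potency and the intended experiment come from different environments. Predictions made from the more artificial one tend to promise too large an effect. Like the cultured larvae, bacteria in broth may be a poor guide to those in host conditions. Answering "unchanged, because export is blocked" risks overestimating inhibition, and spoiling any later test of the polymer's function.

The actual outcome has to be learned by measurement. With targocil, D-alanylated teichoic acid remains above the starting level, and nobody has established why. Tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, which act on the first enzyme, TarO, each prevent the increase. A complete answer adds a flask for each, plus a serum-only control, and confirms by viable counts that the doses are sublethal. It then compares polymer and D-alanine, extracted from equal cell numbers, with the starting culture.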